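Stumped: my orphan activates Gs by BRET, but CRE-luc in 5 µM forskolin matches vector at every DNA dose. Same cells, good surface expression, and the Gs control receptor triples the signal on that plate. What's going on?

My best bet is that the orphan also activates Gi. CRE reports the net effect: low cyclase stimulation favours seeing Gs, high favours Gi, and in between they can cancel at every DNA dose, since more receptor drives both. Your control shows headroom but cannot exclude this. Alternatively, forskolin may simply be hiding a small Gs increase.

Repeat the DNA titration at 0, 0.3, 5 and 50 µM forskolin, keeping total DNA constant. A rise without forskolin fits either explanation, but a switch to suppression at high forskolin suggests dual coupling. At 5 µM, include matching orphan and vector wells with 100 ng/mL pertussis toxin, added a few hours after transfection. A rise above toxin-treated vector points to Gi offsetting Gs. Confirm with Gi BRET, or look for suppression in Gαs/olf knockout cells, checking that they still respond to forskolin.

Serum-starve overnight to lower the background, and check raw firefly counts as well as ratios, since cAMP can also raise a CMV-driven normaliser.

If everything stays flat, measure cAMP directly after 30 minutes in 0.5 mM IBMX, since sustained signalling can induce phosphodiesterases and dampen the CRE response. Do this about 24 hours after transfection, with and without a little extra Gαs, each against its own vector control.

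A response only with extra Gαs suggests weak coupling that the overexpressed BRET components made visible. If there is still nothing, recheck the BRET against an unrelated membrane protein at matched donor and acceptor levels, because expression shifts can mimic constitutive activity.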